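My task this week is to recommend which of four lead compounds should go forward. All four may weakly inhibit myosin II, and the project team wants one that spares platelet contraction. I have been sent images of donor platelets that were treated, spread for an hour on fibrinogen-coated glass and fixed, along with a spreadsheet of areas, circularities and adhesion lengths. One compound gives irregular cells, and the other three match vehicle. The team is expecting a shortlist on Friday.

A quick shortlist would pass three compounds as harmless when any of them might be halving platelet force. Shape only gives way under strong myosin inhibition, so the spreadsheet flags the irregular compound and leaves the others unresolved. A milder effect would appear as looser packing within adhesions and bundles of ordinary appearance.

Before ranking anything, I need new coverslips, including vehicle and 3 µM blebbistatin, stained and imaged together for each donor. I will record vinculin by STORM, run DBSCAN inside adhesions (starting from 17 nm and 15 points), and calculate cluster area and localisations per unit cluster area. From STED images, I will take median myosin IIA cluster intensity and background-subtracted integrated phalloidin intensity divided by bundle width. Larger, sparser vinculin clusters, with dimmer myosin and less actin per width, will count against a compound in the paired donor comparison.

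If blebbistatin does not separate from vehicle, I cannot trust a negative. These indicators are indirect and lightly tested, so the favourite also needs a micropost force measurement. Friday's list will have to be provisional.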